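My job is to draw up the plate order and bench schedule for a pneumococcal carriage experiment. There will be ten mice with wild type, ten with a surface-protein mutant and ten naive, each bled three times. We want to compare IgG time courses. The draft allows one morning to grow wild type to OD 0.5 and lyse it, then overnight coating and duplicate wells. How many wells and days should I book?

Before counting, I notice that a few hours' growth in liquid is being asked to represent weeks of residence on a tissue. Cells in such different circumstances needn't contain the same things, and antibodies to whatever the culture lacks will simply wash away. Our mice will be responding to aggregated, biofilm-like pneumococci. With only the quick culture on the plate, both curves could be flattened and drawn together, and we'd write off a gene that matters.

Biofilm lysate picks up carriage antibodies more strongly than mid-log lysate does, probably because it holds more of the relevant proteins. I can't tell whether this mutant will differ, but I couldn't trust overlapping curves without both coatings, so the schedule has to include them.

The benefit is small with a poor biofilm former. I'll therefore book two days in advance for a crystal violet test of the wild type, keeping a strong former in reserve. Then I need three days. On the first, I seed dishes at 1:100 and leave them for 24 hours. On the second, I collect the washed layer and a fresh broth culture, lyse them alike, and coat at 2 µg/mL overnight at 4°C. On the third, I run the assay.

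Ninety sera in duplicate on two coatings make 360 wells per dilution. For three dilutions around 1:1,000, I'll order for 1,080 wells plus blanks, and plot the time courses separately for each lysate.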